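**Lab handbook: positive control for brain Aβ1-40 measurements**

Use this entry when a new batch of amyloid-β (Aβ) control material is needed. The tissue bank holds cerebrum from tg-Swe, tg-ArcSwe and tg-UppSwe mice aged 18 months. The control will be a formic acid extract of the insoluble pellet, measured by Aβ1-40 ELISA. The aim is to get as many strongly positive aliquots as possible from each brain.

1. **Confirm the fraction.** Total Aβ misleads when choosing among these lines for aggregates in a 16,000 g saline supernatant, where low-burden tg-UppSwe gives the most 3D6-3D6 ELISA signal. This control comes from the insoluble pellet, so choosing by burden is correct.
2. **Take tg-Swe or tg-ArcSwe tissue.** Both deposit abundant Aβ1-40, whereas tg-UppSwe deposits little.
3. **Homogenise at 1:5 tissue to Tris-buffered saline, spin cold and keep the pellet.** Follow the lab's usual sequential extraction so that batches remain comparable.
4. **Extract the insoluble material with formic acid in a fume hood.** The acid dissolves deposited Aβ that saline leaves behind.
5. **Neutralise, dilute and assay for Aβ1-40.** Residual acid interferes with antibody binding. Use a dilution series to find the working range and wild-type extract to establish background.
6. **Aliquot and record the line, age and extraction conditions.** Single-use portions avoid repeated thawing. Make the batch from whichever of the two high-burden lines is in better supply.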